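Excess unlabelled antibody fragment is meant to reveal how much labelled fragment binds its receptor. I read that when the tracer carries a cell-penetrating peptide, the competitor can also lower binding to receptor-negative cells, possibly by displacing nonspecific contacts. Specific binding is then exaggerated.

Similarly, Smad6 is used to inhibit BMP signalling in sea urchin embryos. Slightly too much also suppresses a second signal, Nodal, probably through related machinery, and tissue patterning changes more than BMP loss explains. Both blockers remove more than advertised.

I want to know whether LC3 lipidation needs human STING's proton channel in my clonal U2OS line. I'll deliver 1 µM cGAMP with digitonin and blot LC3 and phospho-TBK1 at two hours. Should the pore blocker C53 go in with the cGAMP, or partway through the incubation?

I would also be assigning everything lost to one target. My counterpart to Nodal is STING trafficking, which lipidation also needs, so blocking it would exaggerate channel dependence. But my remedy is timing, rather than subtraction or a lower dose.

C53 present from the start can catch STING in puncta before the Golgi, with TBK1 still phosphorylated. Not every lab agrees, so I'll image a simultaneous control.

Partway through, then. I'll restore C53-free medium after 5–10 minutes of digitonin, and add C53 at peak GM130 overlap, before LC3 puncta form. A pilot should place that near 30 minutes. Confocal coverslips must show that STING reaches the Golgi and moves on.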